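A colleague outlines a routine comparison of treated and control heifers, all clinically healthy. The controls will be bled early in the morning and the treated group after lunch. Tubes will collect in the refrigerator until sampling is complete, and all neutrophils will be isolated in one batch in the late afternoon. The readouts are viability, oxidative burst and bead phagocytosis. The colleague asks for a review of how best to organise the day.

The control blood will wait most of the day, several hours longer than the treated blood. That alone could make the treatment look beneficial. At 4°C, viability after isolation is close to 90% through three hours but around 80% at six, in ACD and EDTA alike, and burst is lower by then too.

Divide the work into sessions small enough for isolation to begin within three hours of the first animal's bleed. Include both groups in every session, alternate them, and keep the tubes steadily at 4°C, clear of ice. Write down each delay and check that the groups match. Balance matters even in a short session, since at three hours the bead-positive percentage reads a few points higher and bead fluorescence roughly half again as high.

Longer matched waits might serve for beads alone, but this plan includes viability and burst. Any extension needs paired tubes from a few animals, processed immediately and after the full wait, that agree in the planned assays and in annexin V/propidium iodide staining. I recommend proceeding with short, mixed sessions.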